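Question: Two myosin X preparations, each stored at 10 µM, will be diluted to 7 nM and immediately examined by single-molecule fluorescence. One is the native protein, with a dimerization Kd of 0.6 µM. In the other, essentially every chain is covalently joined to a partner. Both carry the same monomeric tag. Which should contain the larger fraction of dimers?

Model answer: An abrupt drop through the Kd raises the possibility that an equilibrium calculation will mislead, since complexes that dissociate slowly outlast the conditions that formed them. This is probably why native myosin X, freshly diluted, gives usable numbers of runs without cargo or forced dimerization, despite a predicted dimer fraction of 2%.

That may well happen here, but only a ranking is requested. Dilution cannot raise the native fraction above its stock value of 84%, while the covalent preparation stays near 100%. No off-rate can reverse the order, so the ordinary prediction stands without any timing control: the covalent preparation will contain the larger fraction.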